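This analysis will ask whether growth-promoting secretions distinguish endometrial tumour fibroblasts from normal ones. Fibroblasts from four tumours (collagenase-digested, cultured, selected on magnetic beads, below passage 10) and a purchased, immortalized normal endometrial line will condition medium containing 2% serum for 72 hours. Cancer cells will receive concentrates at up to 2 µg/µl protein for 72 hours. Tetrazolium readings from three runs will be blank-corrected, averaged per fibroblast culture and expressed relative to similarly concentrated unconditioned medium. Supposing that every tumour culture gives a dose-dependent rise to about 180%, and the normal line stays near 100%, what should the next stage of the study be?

If this study reached the wrong conclusion, the likeliest cause would be the normal comparator. Concentrated unconditioned medium controls for serum and concentration, but it cannot reveal differences in the fibroblasts' histories. Only the tumour cultures undergo your digestion, bead selection and primary expansion, while the normal side is one immortalized line from one donor.

Could the preparation itself create growth-promoting cells? It would have to produce nearly the whole 80-point rise in all four cultures. Collagenase and beads are brief exposures followed by many divisions, so a lasting effect that large seems unlikely. Growth on plastic in serum does activate fibroblasts, but the purchased line has experienced that too. Selection of a subpopulation, or loss of secretory activity in the immortalized line, is harder to exclude, and the four tumours cannot address it because they share one procedure. Still, normal endometrial stroma can restrain epithelial growth and tumour fibroblasts can retain altered secretion in culture, so a real tissue difference is the more plausible explanation.

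Tetrazolium reduction could also rise through greater metabolism per cell. That would need to increase by about 80% to explain everything, so it is more likely to alter the size of the effect than to erase it. A direct cell count at the top dose would settle this.

The next stage should be to prepare fibroblasts from three or four benign endometria using the same digestion, beads, passage range and conditioning density, with donors similar in age and hormonal status. Test them alongside the tumour cultures. I expect them to stay well below 180%, supporting your reading, and you can then compare the secretions and neutralize candidate factors. If they also approach 180%, the difference reflects primary cultures versus that particular line. Bank conditioned media now so that factor identification can follow directly.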